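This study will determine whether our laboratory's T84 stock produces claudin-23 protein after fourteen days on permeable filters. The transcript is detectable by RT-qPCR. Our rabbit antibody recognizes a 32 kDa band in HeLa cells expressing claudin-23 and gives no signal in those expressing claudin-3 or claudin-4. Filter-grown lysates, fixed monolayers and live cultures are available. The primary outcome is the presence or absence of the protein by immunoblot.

Band identity will be decided by loss on depletion. Alignment with the HeLa control will not be required, because endogenous claudins can stay assembled during electrophoresis and that criterion could produce a false negative.

We will anticipate a band near 130 kDa and mark 32 kDa as the monomer reference. Since this expectation derives from a single line and antibody, gel and transfer conditions will cover 15 to 250 kDa, and membranes will be imaged whole.

T84 cells expressing either of two independent shRNAs will be run beside a non-silencing control. All will be harvested equally confluent on day fourteen, since expression rises with differentiation. We will verify depletion by RT-qPCR and check that junctional staining declines.

The protein will be scored as present if a band of any size diminishes with both shRNAs. Bands that persist despite effective depletion will be treated as probably nonspecific. Validated bands will be quantified and reported with their masses and the lysis, reduction and heating conditions. A high band will be described as knockdown-sensitive and consistent with an SDS-stable oligomer of undetermined composition.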